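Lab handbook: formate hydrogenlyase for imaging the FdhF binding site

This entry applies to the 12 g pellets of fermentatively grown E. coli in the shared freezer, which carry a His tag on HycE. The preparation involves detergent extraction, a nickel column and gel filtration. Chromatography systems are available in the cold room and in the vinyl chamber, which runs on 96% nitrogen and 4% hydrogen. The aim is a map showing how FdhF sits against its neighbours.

Most newcomers choose the chamber to protect the cofactors, but its hydrogen atmosphere yields active enzyme with almost no FdhF.

1. Work in air from lysis until grid freezing, because this keeps FdhF on some complexes.
2. Pool fractions where its 80 kDa band accompanies the Hyc subunits, and verify it by mass spectrometry, because activity does not reveal its presence.
3. Report the contacts as those of air-exposed protein, because oxygen appears to damage the [NiFe] site.
4. Make a separate anaerobic batch for hydrogenase assays, because air destroys most of that activity.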